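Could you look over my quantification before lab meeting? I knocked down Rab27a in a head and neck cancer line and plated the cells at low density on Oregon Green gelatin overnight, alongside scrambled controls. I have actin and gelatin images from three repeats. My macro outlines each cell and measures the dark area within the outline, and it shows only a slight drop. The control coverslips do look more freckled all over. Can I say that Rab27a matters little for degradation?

Not yet, because your macro discards most of those freckles. Rab27a helps cells release exosomes, and vesicle-borne protease can digest gelatin away from cells. That activity could fall steeply while digestion underneath barely moves.

Keep your outlines, fill any holes, and count spots blind on both sides of the boundary. Report the percentage of cells with spots beneath them, underlying spots per degrading cell, and outside spots divided by cell-free area (field minus cells). Do not add the counts together, as that would dilute the larger change. Confirm that density and timing matched, and check the outside counts against gelatin incubated without cells.

Next, ask whether control cells simply wander farther and leave footprints. Film both populations on this same gelatin every 10 minutes for 16 hours. If controls are no faster, travel is an unlikely explanation, though they might still leave more marks along an equal path.

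To attribute the freckles to secretion, look for protease and CD63 in the spots and in pelleted vesicles, then deplete that protease and recount.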